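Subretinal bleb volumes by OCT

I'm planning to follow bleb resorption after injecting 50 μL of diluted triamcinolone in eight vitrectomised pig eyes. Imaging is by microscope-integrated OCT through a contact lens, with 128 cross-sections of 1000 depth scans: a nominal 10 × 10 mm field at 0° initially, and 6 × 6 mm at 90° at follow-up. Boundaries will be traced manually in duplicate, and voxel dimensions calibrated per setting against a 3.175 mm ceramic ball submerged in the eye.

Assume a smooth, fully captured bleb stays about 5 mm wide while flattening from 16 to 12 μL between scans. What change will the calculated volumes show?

Let's follow the fluid to the final number. Whatever part of the 50 μL refluxed or stayed in the tubing is gone before our first scan, so we start with 16 μL. That cavity becomes cross-sections, then outlines, then calibrated voxels.

Could we lose volume between sections? They are about 78 μm apart initially and 47 μm at follow-up, against 10 and 6 μm within them. Still, our 5 mm bleb gets roughly 64 and 106 slices. Summing that many through a smooth dome should err by well under 1%, whichever way we scan, and nothing falls outside the field.

At tracing, we could miss the thin rim or a floor obscured by settled triamcinolone. But over a footprint of about 20 mm², erasing 4 μL takes an average boundary error of 0.2 mm between scans, far beyond the likely tens of micrometres. Converting to volume adds little bias, because each setting has its own calibration inside the eye, against a ball of similar volume, about 16.8 μL.

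We should therefore calculate about 16 μL and then 12 μL, a fall of about 4 μL or 25%, with a rough uncertainty of up to a microlitre. Changing the field and direction won't materially alter that.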